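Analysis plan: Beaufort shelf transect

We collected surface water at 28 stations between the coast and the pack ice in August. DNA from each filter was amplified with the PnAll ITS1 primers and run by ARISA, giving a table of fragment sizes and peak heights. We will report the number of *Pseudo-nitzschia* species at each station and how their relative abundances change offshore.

Peaks will be identified before any are counted, because PnAll also amplifies *Fragilariopsis oceanica*. This common Arctic diatom gives a 190 bp product that passes a size filter. Including it would add a false species and depress every true proportion, potentially creating an offshore trend.

After calibration against sequenced products, sizes will be binned at 1 bp and sorted into three classes.

- Confirmed targets are *P. pungens* (142), *P. obtusa* (147), *P. seriata* (150 and 151, with 150 shared by *P. australis*), *P. delicatissima* (168), *P. arctica* (178) and *P. granii* (180).
- The 190 bp peak is non-target.
- All others remain unassigned, since they may represent other genera.

Richness will count confirmed targets, with *P. seriata* counted once, and an upper estimate will add unassigned peaks. Proportions, which describe amplified copies, will equal each target's height divided by summed target height. Stations lacking targets will have zero richness and undefined proportions. The other two classes will be reported separately as shares of total signal.

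We will sequence common peaks and any unassigned peak whose inclusion in the denominator changes a conclusion.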